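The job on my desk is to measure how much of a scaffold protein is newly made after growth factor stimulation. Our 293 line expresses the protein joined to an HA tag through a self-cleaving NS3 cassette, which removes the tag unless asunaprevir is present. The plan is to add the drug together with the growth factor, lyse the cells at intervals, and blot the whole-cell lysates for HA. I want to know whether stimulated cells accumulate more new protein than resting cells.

NS3 with asunaprevir makes me pause, because that pairing causes trouble in vesicle loading. When Cre is anchored through this cassette in suspension 293 cells, vesicles made under the drug carry almost entirely tethered cargo, and warming them after isolation releases no appreciable extra. For that job I would leave the drug out.

Does any step here need cleavage to resume? No, because my signal is the uncut protein in cell lysates. Copies made before the drug arrives lose their tag, and copies made afterwards keep it. I am not isolating vesicles or releasing anything from them. Keeping the tag on is the whole aim, so the inhibitor belongs in this experiment.

First, I will seed matched wells and grow them without drug, so that the existing protein is untagged. I will collect a starting sample to show the background.

Second, I will add asunaprevir, at the concentration validated for this line, to both stimulated and resting wells at the same moment. The stimulated wells get growth factor at that point. Parallel wells get the drug's solvent alone, to show how much tagged protein persists when the protease is active.

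Third, I will keep the drug present until each collection time, then lyse the wells promptly and identically under denaturing conditions.

Fourth, I will load equal total protein and probe for HA, keeping exposures within the linear range. I will measure the band at the size of the full tagged protein, normalise it to loading, and subtract the matching solvent background.

Fifth, I will compare stimulated and resting wells at each time across independent repeats. The signal reflects protein made since drug addition that has survived until lysis, so I will describe it as accumulation of new protein.

The plan stands, and I will add asunaprevir at the start of the labelling window.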